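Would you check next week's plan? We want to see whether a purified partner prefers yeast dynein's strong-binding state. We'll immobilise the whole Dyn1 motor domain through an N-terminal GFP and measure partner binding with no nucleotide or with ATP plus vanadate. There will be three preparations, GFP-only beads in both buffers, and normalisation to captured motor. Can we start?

Whenever an engineered protein stands for one conformation, I ask whether the engineering has already selected another. That happens when dynein's stalk is spliced into the coiled coil of seryl-tRNA synthetase, because the junction sets the helix alignment. Dyn1 3015–3309 then binds microtubules weakly and can understate partner binding. Strong binding on that scaffold takes the 3097–3220 graft, or 3019–3309 disulfide-linked through K3077C/A3250C.

The trouble requires an artificial junction in the stalk, however, and you have none. Both helices run into their own motor ring, so nucleotide controls the state in the normal way. Your two conditions give the strong and weak states respectively. Go ahead as planned.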